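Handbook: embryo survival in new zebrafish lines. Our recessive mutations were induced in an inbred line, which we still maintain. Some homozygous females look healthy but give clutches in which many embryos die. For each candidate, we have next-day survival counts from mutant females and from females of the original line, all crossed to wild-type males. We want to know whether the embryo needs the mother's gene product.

A survival count pools every cause of death, so equally poor clutches can be failing for different reasons. An inbred parent with its own egg defect can therefore hide a real maternal effect.

1. Cross mutants, heterozygous sisters and parental females to the same wild-type stock. Sisters supply the healthy baseline, while parents expose recessive background defects that sisters may mask.
2. Compare the controls first. If they differ substantially, survival alone cannot establish a partial effect.
3. Fix timed embryos twice during cleavage, stain with DAPI, and record completed divisions. This shows when each group fails.
4. Fit an ordinal logistic regression of division number on maternal genotype and time. Test the three pairwise P values, smallest first, against 0.0167, 0.025 and 0.05, stopping at the first failure, to limit false positives.
5. Find where parental embryos stall, remove that class from every genotype, and refit. Report both fits and the fractions removed. A maternal effect is supported if the controls now agree and mutants differ from both.

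Defects acting at the same stage require outcrossing or rescue. This approach rests on limited evidence from flies, so measure both controls in your fish.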